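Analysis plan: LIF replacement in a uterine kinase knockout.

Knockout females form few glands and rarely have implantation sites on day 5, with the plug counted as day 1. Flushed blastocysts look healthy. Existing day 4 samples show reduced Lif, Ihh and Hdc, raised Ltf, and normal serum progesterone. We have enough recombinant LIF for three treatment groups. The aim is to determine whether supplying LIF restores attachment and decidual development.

A negative result from day 4 dosing alone could wrongly label this line unrescuable. Its progesterone response is blunted, so it may become receptive after that dose has cleared.

We will first compare Ihh, Hdc, Fst and Ltf in day 4 and day 5 knockouts with day 4 controls, because evidence for a one-day lag comes from a single line. If the targets never recover, later dosing is unlikely to work.

If day 5 matches best, knockouts will receive 50 µg LIF or vehicle intraperitoneally at 09:00 that day. The primary outcome will be blue dye sites per female on day 6, confirmed by COX2 staining. A day 4 LIF group will test the shift.

Bmp2 and Wnt4 will be compared between day 7 rescued knockouts and day 6 controls. If they remain low, we will test longer priming through diapause. Both genotypes will undergo ovariectomy on the morning of day 4 and receive 2 mg progesterone subcutaneously daily from day 5 until collection. We will give 25 ng estradiol subcutaneously plus 50 µg LIF on day 9, scoring attachment on day 10 and decidualization on days 11 and 13.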